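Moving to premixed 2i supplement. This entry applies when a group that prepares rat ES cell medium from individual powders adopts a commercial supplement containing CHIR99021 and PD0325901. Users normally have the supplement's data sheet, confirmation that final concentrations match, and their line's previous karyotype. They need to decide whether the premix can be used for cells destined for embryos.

1. Keep valuable cultures out of the premix. It may contain another manufacturer's CHIR99021, and such a change can raise aneuploidy twofold or more even when purity is comparable.
2. Seed homemade and premixed media from a single karyotyped vial, so that both start with the same cells.
3. Carry both through at least three 48-hour passages, because damage can emerge that soon. Continue to karyotyping even if both thrive, since affected cultures can look normal.
4. Read about 55 G-banded metaphases each, with labels hidden. Twenty detect only very large effects.
5. Calculate p_old − p_new ± 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new], using euploid fractions p and metaphase totals n, because small samples can conceal real losses.
6. Accept the premix only when euploidy satisfies the injection threshold and this interval excludes an unacceptable drop. Score more if uncertain. After a failure, restart unexposed cells in homemade medium. The test judges the whole supplement and cannot identify the responsible ingredient.
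7. Log supplier and lot, and recheck chromosomes before injection, since abnormalities can arise later.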